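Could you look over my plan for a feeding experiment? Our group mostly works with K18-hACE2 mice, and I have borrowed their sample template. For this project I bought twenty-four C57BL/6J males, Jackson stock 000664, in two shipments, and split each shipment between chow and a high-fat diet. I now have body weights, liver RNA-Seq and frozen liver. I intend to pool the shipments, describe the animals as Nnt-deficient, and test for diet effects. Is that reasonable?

Yes, that is reasonable. A C57BL/6J label becomes a poor guide to Nnt when it is attached to a line founded on mixed ancestry. Your group's K18-hACE2 mice are an example. They began as C57BL/6J × SJL/J, so they may carry an intact allele and need individual genotyping even when purchased directly.

The animals in this experiment are stock 000664, which is the inbred C57BL/6J strain itself. The deletion is fixed in that strain, and there has been no transgenic founder or local breeding through which another allele could enter. You can use the strain's known genotype without testing each mouse.

1. Record the strain, stock number, shipment, cage and diet for each animal. Clear any transgene entries left in the borrowed template.
2. Describe the mice as homozygous for the Nnt deletion, and state that this follows from strain identity.
3. Run your standard read quality checks, quantify expression, and inspect sample clustering for outliers and batch effects. Some Nnt reads are normal, because the remaining exons are still transcribed.
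4. Pool the shipments and fit diet with shipment as a blocking factor. Both diets occur in each shipment, so you can separate these effects. Account for cage as well, since cage mates share their food.
5. Analyze body weight with the same design, allowing for repeated measurements if you weighed the mice over time. Neither analysis needs an Nnt covariate, because the genotype does not vary.
6. If you later blot the frozen liver, expect full-length NNT to be absent on both diets.

Write the complete substrain name in your methods. C57BL/6N has intact Nnt, so readers comparing metabolic results will need to know which one you used.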